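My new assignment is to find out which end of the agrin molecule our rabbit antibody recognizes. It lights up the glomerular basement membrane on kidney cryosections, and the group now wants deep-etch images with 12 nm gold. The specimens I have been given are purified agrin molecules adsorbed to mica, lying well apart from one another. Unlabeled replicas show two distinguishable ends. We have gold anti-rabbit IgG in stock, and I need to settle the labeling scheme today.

Agrin and gold together make me pause. Within a basement membrane, a gold secondary can give hardly any particles even when fluorescence is excellent, probably because the conjugate struggles to enter the cross-linked mesh. If I were labeling those kidney sections, I would put unconjugated goat anti-rabbit IgG after the primary and detect it with anti-goat gold.

But my molecules lie separately on mica, open to the solution. The obstacle belongs to the surrounding matrix, and purification has removed that. A bridge would solve no access problem here, and it could move each particle a further 10–15 nm from the epitope I am trying to place.

So I will use the ordinary two layers. I will block, apply the rabbit primary, wash, apply our anti-rabbit gold, wash again, and fix before making replicas. Mica processed without primary will show how often gold lands beside a molecule by chance. Then I will score which end carries the particle, using only molecules whose whole outline I can follow.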